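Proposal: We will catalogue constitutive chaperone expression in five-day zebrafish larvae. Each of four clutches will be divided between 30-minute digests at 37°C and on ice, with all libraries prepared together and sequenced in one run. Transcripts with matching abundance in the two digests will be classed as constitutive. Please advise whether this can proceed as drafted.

Review: Batch effects are the usual objection, but split clutches and joint processing deal with them. My concern is that the control undergoes the same upheaval as the test. Living tissue responds to being cut apart, and its response can pass for normal physiology. In isolated chick retina, a mere corner on the cut piece can set off an electrical wave that suppresses light responses, probably through minor injury.

Here the injury is digestion, and the responding genes include your chaperones. Anything induced in both arms would inflate your constitutive list.

Larvae digested on ice still transcribe heat shock genes and add a cold-specific response, so please describe matching stress transcripts as of unresolved origin. To investigate them, include 10 mM 4-thiouridine in both digests, shielded from light, alkylate the RNA with iodoacetamide, and count T-to-C conversions. Add an unlabelled digest for background, and intact larvae labelled for 30 minutes. Flag genes with conversion rates at least five standard deviations above the mean across genes, and treat as induced those not also highly labelled in intact larvae.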